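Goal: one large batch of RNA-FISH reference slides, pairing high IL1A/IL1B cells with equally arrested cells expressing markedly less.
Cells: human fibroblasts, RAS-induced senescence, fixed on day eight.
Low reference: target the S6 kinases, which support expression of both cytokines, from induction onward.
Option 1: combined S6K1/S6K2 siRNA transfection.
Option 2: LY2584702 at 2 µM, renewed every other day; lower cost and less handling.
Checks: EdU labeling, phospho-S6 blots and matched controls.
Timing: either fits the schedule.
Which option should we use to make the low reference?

The slides need a large difference in IL1A and IL1B transcripts between two equally arrested populations. Cost and handling favor LY2584702, provided that inhibiting the kinases gives the same result as depleting them.

Is that safe to assume? The compound is chiefly characterized as an S6K1 inhibitor. At 2 µM it may also inhibit S6K2, but remaining activity, or recovery between doses, could sustain cytokine expression. It also leaves both proteins in place, along with any contribution that does not depend on catalysis. Knowing that the kinases support expression does not establish that this drug will markedly lower it.

Would the planned checks expose a shortfall? EdU addresses whether the cells remain arrested, and matched controls account for vehicle or transfection effects. Phospho-S6, however, reports on just one substrate. It could fall convincingly while both transcripts stay abundant, so a whole batch could pass every check and be useless as a low reference.

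The siRNA has weaknesses too. Knockdown may fade by day eight, although arrest limits dilution by division. Uneven transfection could leave some bright cells, and transfection can itself provoke inflammatory signaling. Still, it directly targets both kinases, and the schedule accommodates it. For a single large batch, I give that more weight than the saving in handling, though it does not guarantee the contrast.

Use combined S6K1/S6K2 siRNA, and first take a few coverslips through to day-eight IL1A/IL1B FISH beside the matched control. If the per-cell signals separate clearly and EdU labeling is equally low, make the batch. If they do not, hold production and revise the knockdown or the target.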